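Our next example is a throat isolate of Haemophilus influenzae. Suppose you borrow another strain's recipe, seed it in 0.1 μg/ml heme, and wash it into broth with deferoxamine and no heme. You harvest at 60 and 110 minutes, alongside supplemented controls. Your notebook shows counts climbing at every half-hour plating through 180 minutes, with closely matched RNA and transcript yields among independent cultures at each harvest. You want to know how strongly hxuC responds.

When would that borrowed recipe get you into trouble? Some strains tolerate heme starvation poorly after such a lean seed. They multiply for a while and then lose a modest share of their viable cells, and their RNA may already be unusable at the top of the curve. For them, you would start again with about 2 μg/ml heme in the seed.

Now look at the notebook. This isolate is still growing more than an hour after the last harvest, and independent cultures give matching yields at both times. It tolerates the recipe. Keep the seed at 0.1 μg/ml and use the RNA you have.

The calculation is the ordinary one. For each sample, take the hxuC Ct and subtract the gyrA Ct. That is ΔCt. Take depleted ΔCt minus replete ΔCt, change the sign, and raise two to that power. A difference of minus three, for instance, would mean eightfold induction. Check as usual that ompP2 stays steady, and report the hxuC response with its variation between cultures.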